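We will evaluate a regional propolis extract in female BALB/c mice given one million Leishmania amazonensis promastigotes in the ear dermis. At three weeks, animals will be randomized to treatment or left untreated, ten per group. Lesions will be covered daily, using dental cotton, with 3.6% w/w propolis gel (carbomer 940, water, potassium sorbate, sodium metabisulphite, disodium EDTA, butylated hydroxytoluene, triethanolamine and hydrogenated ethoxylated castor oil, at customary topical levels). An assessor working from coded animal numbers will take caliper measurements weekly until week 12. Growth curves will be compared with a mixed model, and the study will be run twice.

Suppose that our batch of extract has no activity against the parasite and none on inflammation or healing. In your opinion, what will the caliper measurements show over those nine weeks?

Let's start with what the calipers feel: infected macrophages, other infiltrating cells, fluid and any crust. With inert propolis, our groups still differ in receiving gel base and daily handling, so we ask whether either could move that thickness.

Could the base shrink lesions? We have sorbate, metabisulphite, EDTA and BHT at low preservative levels, plus a mild solubilizer, in a watery gel that mice will groom off. They would have to reach amastigotes inside dermal macrophages and stay at active concentrations. Ulceration improves access, but restraining this infection in BALB/c mice is difficult even with real topical drugs, so we expect little effect.

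Could application change the reading? Cotton might lift a crust, and hydration or dried gel might add a little thickness. But we are gently covering the ear with a bland formulation. We might expect roughly hundredths of a millimeter to a tenth, against lesions growing by a millimeter or more. A base-only group would formally separate these effects from propolis, but neither is likely to separate our curves.

So we should see lesions enlarge progressively in both groups from week 3 to week 12, possibly ulcerating late, with largely overlapping curves and no reproducible treatment-by-time effect across the two runs.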